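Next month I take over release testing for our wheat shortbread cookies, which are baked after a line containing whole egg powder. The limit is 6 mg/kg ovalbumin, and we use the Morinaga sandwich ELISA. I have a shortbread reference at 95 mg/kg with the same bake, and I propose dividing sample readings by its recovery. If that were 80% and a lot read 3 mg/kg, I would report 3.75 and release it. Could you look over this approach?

I would hold that lot. In these cookies, the kit's recovery drops from about four fifths at your reference's level to little over a third at a few mg/kg. Your calculation would give about half the real content despite the matching bake, so a reading of 3 could mean around 8 mg/kg.

Make references near your limit. Mix diluted egg powder premix into shortbread dough to give 3, 6 and 12 mg/kg, and include an egg-free blank. Calculate each level as ovalbumin added divided by finished cookie mass. Use the production bake and extract them together with your samples.

To report a concentration, first try interpolating between neighbouring references: c1 + (y − y1)(c2 − c1)/(y2 − y1). Here y is the sample reading, y1 and y2 are the reference readings, and c1 and c2 are their true contents. Check this against an independently prepared 6 mg/kg batch, and do not extrapolate below your lowest level.

Reject outright any lot whose raw reading exceeds 6 mg/kg. Release the others only if they read below the 6 mg/kg reference by more than the measurement uncertainty.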